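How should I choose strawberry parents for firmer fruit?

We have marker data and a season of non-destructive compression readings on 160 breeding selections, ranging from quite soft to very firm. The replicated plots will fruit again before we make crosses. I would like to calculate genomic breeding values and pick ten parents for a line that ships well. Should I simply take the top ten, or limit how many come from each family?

Limiting relatedness is sensible, but first check the trait you are ranking. Compression can miss much of the inherited variation that separate hand scores of skin and flesh pick up. It also cannot tell you whether a parent has firm flesh under fragile skin, and some loci push those tissues in opposite directions.

At the coming harvest, train your crew together to rate skin (thumb rub) and flesh (gentle squeeze), each from 1 to 9. Use three ripe, same-day berries per plot, taking compression readings beforehand. Fit each trait with fixed genotype and random picking date and assessor, then feed the adjusted means, weighted by replication, into your genomic model.

For all three traits, calculate H² = Vg/(Vg + Ve/r), where Vg and Ve are genotypic and residual variances and r counts replicates. Also correlate predictions with withheld means over roughly 100 random 80:20 splits. Choose parents on both hand-score breeding values unless compression does equally well on both checks. Do run them, because the evidence is limited and touch may separate your firmest selections poorly.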